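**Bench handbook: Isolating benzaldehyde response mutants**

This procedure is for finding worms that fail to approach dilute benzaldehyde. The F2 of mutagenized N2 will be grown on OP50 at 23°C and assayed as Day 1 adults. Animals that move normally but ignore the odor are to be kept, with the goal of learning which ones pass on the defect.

Most people would simply let each candidate self, and here that is correct. A FUdR pulse followed by mating boosts recovery from Day 4 adults, whose sperm is running out, but Day 1 adults still have plenty.

1. Run the assay without sodium azide, so candidates are recovered in good condition.
2. Move each to its own seeded plate, so every line has one founder.
3. Let them self without males or drug, since their broods will be ample.
4. Retest the offspring on Day 1 to confirm inheritance, and keep the lines that still ignore the odor.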